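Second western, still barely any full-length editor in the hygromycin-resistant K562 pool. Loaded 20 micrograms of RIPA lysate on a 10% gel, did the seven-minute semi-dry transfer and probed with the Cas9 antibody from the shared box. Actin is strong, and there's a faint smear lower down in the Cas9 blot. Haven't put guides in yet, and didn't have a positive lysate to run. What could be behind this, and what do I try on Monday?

My first bet is poor transfer. Cas9 editors run at roughly 180 to 240 kDa, and much of a protein that size stays in a 10% gel after seven minutes of semi-dry transfer. Strong actin only shows that small proteins moved, so the cells may be fine.

On Monday, run 30 to 40 µg on a 3 to 8% Tris-acetate or 6% Tris-glycine gel. Wet transfer to 0.45 µm PVDF overnight at 30 V in the cold, with 10% methanol and 0.02 to 0.05% SDS. Check that the 250 kDa marker crossed, and Coomassie stain the gel for what stayed behind. Vinculin makes a better loading control here.

Next on my list are the antibody and lysate. Use a fresh aliquot, and check that it recognizes your Cas9 species and, if the editor is split, the right half. The smear could be background or degradation, so run parental K562 alongside, since anything in both lanes is background. Make fresh lysate on ice with protease inhibitors, sonicate briefly to recover nuclear protein, and heat in sample buffer at 70°C for ten minutes. Borrow any Cas9-positive lysate, or transfect 293T cells with the editor plasmid and harvest at 48 hours.

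If that control is strong and the pool stays faint, expression really is low. Hygromycin resistance doesn't guarantee intact editor, particularly with a separate promoter, because large cassettes get silenced or truncated. Confirm that your selection kills parental cells, then screen single clones or sort on a linked fluorescent marker if you have one. A distinct shorter band unique to the pool would justify PCR across the insert. If you have to rebuild, use piggyBac with the resistance gene linked downstream of the editor by a 2A peptide. Drive it with CAG rather than CMV, which can perform poorly once integrated, possibly through silencing. That may vary by cell line, so check expression in the new pool.

I'd also put in a validated guide on Monday and sequence the target at about days 4 and 10. Barely detectable editor can still edit well, and if yours does, you can stop chasing the band.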